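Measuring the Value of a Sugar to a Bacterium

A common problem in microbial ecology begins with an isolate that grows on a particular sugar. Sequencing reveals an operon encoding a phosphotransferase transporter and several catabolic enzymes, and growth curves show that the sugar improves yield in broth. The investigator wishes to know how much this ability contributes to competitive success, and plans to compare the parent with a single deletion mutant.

Growth on a sugar reflects every route by which it enters. Because phosphotransferase systems overlap in specificity, removing the dedicated transporter may leave utilization intact and conceal its value. Delete instead the first pathway-specific enzyme after uptake that lacks a likely substitute, and verify that the sugar alone supports no growth over 72 hours. Then assess sensitivity separately by dividing the mutant's growth-curve area in broth with sugar by its area without. A ratio reliably below one indicates inhibition, which would make a competition overstate the nutritional benefit.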